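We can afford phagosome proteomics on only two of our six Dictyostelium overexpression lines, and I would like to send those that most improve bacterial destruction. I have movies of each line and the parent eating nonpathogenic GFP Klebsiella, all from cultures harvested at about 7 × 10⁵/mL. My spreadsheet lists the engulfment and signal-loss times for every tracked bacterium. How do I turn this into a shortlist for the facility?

Each interval in your spreadsheet arises as a phagosome attacks a bacterium until its GFP goes out, and its length depends on how the amoeba was grown. At your harvest density, the parent typically needs only 3–5 minutes. Better lines would bunch up just below that, so your ranking could largely reflect noise. I would collect new movies against a slower parent before spending the budget.

First, grow the parent alone to 0.7, 2, 3.5 and 5 × 10⁶/mL. Dense growth can lengthen the half-life to about 17 minutes while leaving ingestion apparently intact. Adopt the lowest density with a 15–20 minute median and normal movement and feeding. Support for this effect is limited to one host background and bacterial strain, so settle it locally before examining candidates.

Second, bring every line to that density, seeding at target / 2^(t/d) for t hours of growth and a measured doubling time of d hours. Count at harvest, because a lagging culture could top your list simply by being sparse.

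Third, wash both partners in pH 6 phosphate buffer containing 100 mM sorbitol, and combine about three settled bacteria with each amoeba. Record two hours of stacks every 30 seconds, using five planes spaced 3 µm apart to keep bacteria in view. Plan on roughly 30 bacteria per line in each of eight independent experiments, with the parent present every time.

Fourth, construct Kaplan–Meier curves timed from uptake, censoring bacteria that outlast their tracks. Within each experiment, divide the parent's area under the curve over 0–75 minutes by the candidate's, then multiply by 100.

Finally, treating experiments as replicates, shortlist up to two lines scoring most convincingly above 100. Require that the parent remained slow, that scores are unrelated to harvest counts, and that phagocytosis and macropinocytosis resemble the parent's. Grow the proteomics samples equally dense, as the advantage may not carry over to sparse cells.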